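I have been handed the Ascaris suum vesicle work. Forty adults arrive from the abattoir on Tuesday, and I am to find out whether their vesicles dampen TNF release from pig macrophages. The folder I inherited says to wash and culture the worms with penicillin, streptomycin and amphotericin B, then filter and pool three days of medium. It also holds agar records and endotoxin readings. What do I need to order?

Ordinarily I would trust those drugs and checks, but gut worms can carry mycoplasma that survives this washing, escapes both tests and follows vesicles through purification. My macrophages could end up responding to bacteria. So I need ciprofloxacin as well, at 10 µg/mL in every wash and 5 µg/mL throughout culture. I also need a mycoplasma PCR kit to test each day's harvest, and I will pool only those negative by both PCR and plating. The doses rest on one laboratory's experience, so daily testing will show whether they work here.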